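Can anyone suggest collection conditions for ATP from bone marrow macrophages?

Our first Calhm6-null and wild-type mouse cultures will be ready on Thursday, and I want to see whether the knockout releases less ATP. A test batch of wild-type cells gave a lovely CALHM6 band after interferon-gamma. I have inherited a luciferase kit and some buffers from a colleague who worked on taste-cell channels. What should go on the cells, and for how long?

**Best answer:** People usually reach for CALHM1's quick calcium chelation, but that produces no detectable CALHM6 signal. Your band probably represents internal protein still awaiting delivery to the surface.

Instead, give resting cells regular DMEM containing 100 ng/ml LPS, 50 µg/ml poly(I:C) and, to limit ATP degradation, 1 mM ARL 67156. Collect that same medium after three hours at 37°C. Subtract each genotype's inhibitor-only reading, then subtract the knockout response from the wild-type response. Support for this recipe is still thin, so try one plate first and check LDH for lysis.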